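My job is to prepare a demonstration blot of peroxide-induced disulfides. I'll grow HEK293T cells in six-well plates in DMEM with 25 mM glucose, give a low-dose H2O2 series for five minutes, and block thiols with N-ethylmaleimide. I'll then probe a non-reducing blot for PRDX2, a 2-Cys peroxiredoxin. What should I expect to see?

These cells will meet a short stress after long, generous feeding, and a metabolic state can outlast its cause. With p53, that matters: complexes barely appear unless the cells are grown and treated in low glucose, probably because well-fed cells clear the bonds quickly.

For that to blank my blot, though, the target's disulfides must fail to accumulate in well-fed cells. Mine is a 2-Cys peroxiredoxin. These enzymes react extremely fast with peroxide, and are known to form their disulfides readily in high glucose.

So I'll keep the standard DMEM and run the series as planned, beside an untreated well. I expect peroxide to shift signal from the monomer, near 22 kDa, to a dimer of about twice that mass, which should collapse in the reduced lanes.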